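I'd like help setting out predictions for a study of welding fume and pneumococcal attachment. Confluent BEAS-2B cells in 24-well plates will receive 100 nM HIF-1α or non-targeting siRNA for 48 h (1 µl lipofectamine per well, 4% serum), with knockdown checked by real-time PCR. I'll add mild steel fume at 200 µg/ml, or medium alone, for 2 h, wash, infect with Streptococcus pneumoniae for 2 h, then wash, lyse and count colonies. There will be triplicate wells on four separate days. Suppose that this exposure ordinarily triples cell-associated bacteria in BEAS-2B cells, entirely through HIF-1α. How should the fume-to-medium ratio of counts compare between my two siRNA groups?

My colony counts will reflect live pneumococci attached to or inside the cells, so I first ask what else could move them. Leftover fume might trap bacteria or supply iron, but that should affect both siRNA groups, and the supposition that HIF-1α explains the whole rise leaves little room for it.

Could transfection itself silence the response? Lipid and 100 nM siRNA can stress cells, but they would have to nearly disable HIF-1α induction or its downstream effects. That seems unlikely with a modest lipid dose, serum and 48 hours to settle. The non-targeting wells would also expose it, because both ratios would collapse towards one.

Incomplete knockdown is more plausible in confluent cells, and PCR will gauge it. HIF-1α protein turns over rapidly, so depleted message should limit what fume can stabilise. If knockdown did nothing, both ratios would stay near three.

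I therefore predict a fume-to-medium ratio of about three with non-targeting siRNA and a clearly lower one, approaching one, with HIF-1α siRNA. As a rough estimate, 70–90% knockdown would leave 1.2–1.6 if the response scales proportionally. I would calculate each ratio against its own siRNA's medium wells and compare them within each day.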